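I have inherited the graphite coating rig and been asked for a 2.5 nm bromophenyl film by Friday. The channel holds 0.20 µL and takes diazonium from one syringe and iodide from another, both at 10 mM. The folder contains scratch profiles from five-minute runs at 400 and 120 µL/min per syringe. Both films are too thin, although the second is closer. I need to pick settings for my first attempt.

A quick extrapolation would send me to a trickle and could overstate thickness two- or threefold. Lingering liquid gathers iodine, which seems to remove the radicals I need, so I could end up with a single layer.

I want the peak between the extremes. Dividing my volume by 0.2 seconds gives 60 µL/min overall, or 30 per syringe. That residence time is only a rough guide, so I'll run 10, 30 and 90 for five minutes apiece and compare heights at one location. Then I'll fix the best flow and add time until I reach 2.5 nm.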